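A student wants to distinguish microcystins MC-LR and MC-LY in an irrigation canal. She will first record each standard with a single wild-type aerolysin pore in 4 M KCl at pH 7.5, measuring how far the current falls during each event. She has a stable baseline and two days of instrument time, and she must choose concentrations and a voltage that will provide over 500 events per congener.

With capture constant k and concentration c, an empty pore waits 1/(kc) on average, then remains occupied for a mean time τ. Events per second therefore equal 1/[1/(kc) + τ], which cannot exceed 1/τ. For aerolysin, k and τ are both large, so adding analyte soon stops helping. Beyond this model, excess also causes two-level, frequently uncleared blockades, whose mechanism is uncertain.

She should therefore limit c, using the empirical values of about 50 nM MC-LR and at most 25 nM MC-LY, and record both at 160 mV to shorten MC-LY's τ. If blockades still step or stick, she should dilute further.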